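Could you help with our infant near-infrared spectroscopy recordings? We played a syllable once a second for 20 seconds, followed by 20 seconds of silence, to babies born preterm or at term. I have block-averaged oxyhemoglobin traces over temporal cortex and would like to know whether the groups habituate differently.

Most people would divide the late response by the early one. However, any undershoot following each syllable accumulates and lowers the plateau while largely sparing the first peak, so equally habituating babies can have different ratios.

Average each baseline-corrected trace at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) after onset, adjusting these windows to the pooled infant trace. Compare all three, then compare plateaus among babies matched on offset. A gap that persists with comparable transients makes different habituation more credible. The supporting evidence is limited and comes from fMRI, so check that your traces actually undershoot.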